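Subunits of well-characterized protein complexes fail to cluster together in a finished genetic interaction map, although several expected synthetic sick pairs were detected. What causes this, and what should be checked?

The likeliest cause is systematic variation, usually from batch or plate position, dominating the profiles. Strong synthetic sick pairs survive such artifacts, whereas clustering depends on many modest scores being right. Color the clustered map by screening date, array plate, position and single-mutant fitness. If clusters follow batch or layout, redo the plate, spatial and batch normalization. If sick strains group together, refit the expected double-mutant fitness so that scores center near zero regardless of single-mutant growth.

The next possibility is that the profiles are too noisy or carry too little signal. Compare independent replicates and reciprocal pairs using interaction scores, since raw colony sizes can agree well through single-mutant fitness alone. A gene that does not correlate with its own replicate cannot be expected to match its partners. Remove or repeat poor screens, and set aside genes with nearly flat profiles or many missing values.

Then check the analysis. Cluster signed, unthresholded scores using Pearson correlation and average linkage, because Euclidean distance tends to group genes by interaction strength. Make sure missing values were not turned into zeros. For a map made by crossing, mask linked pairs, which mimic synthetic sickness.

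Strain errors are more likely if only some subunits are misplaced. In a cross-based screen, each query should show poor recovery of doubles around its own locus, which provides a free identity check. Confirm suspect strains by PCR, check for rotated plates or shifted labels, and remake strains that may carry suppressors or aneuploidy.

The quickest overall test is to compare profile correlations within known complexes against random pairs. If they are clearly higher, the data are usable and the clustering settings need attention. If not, work through normalization and replicates, then rescreen a dozen subunits from three complexes in one batch before repeating anything larger. Some splitting is real, particularly for shared subunits, distinct modules and hypomorphic alleles, but that would not explain failure across most complexes.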